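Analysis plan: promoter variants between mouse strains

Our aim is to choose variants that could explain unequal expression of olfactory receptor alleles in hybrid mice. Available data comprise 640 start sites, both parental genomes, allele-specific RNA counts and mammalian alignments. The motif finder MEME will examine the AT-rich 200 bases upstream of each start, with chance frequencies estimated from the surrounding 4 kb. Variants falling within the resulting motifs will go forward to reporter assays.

Motif lists arise from scoring recurring patterns against a background model of chance DNA, so our variant shortlist inherits that model's omissions. In mouse olfactory receptor promoters, MEME overlooks the real homeodomain motif with a surrounding-sequence background, whereas a genome-wide promoter background yields homeodomain-like motifs. A single local search would leave variants in those conserved sites unflagged.

We will remove near-duplicate promoters and hold some back. Otherwise identical searches will use a second-order local Markov background and one from genome-wide 1-kb promoters. Both will be repeated with the dominant GC-rich motif and TATA boxes masked. Known motifs that remain missing will be located with their binding matrices.

For each extra AT-rich motif, we will repeat the genome-wide search on a few dinucleotide-preserving shuffles. A motif scoring better in real sequence will then be tested for conservation, or for enrichment in held-back promoters over their shuffles. How reliably these confirmations exclude artifacts is unsettled, so both steps are required. We will select variants from the combined map of confirmed motifs and known sites.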